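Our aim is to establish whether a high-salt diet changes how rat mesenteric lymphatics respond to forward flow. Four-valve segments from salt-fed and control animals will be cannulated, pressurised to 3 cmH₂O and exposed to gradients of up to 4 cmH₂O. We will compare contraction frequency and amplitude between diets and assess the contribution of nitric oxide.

The usual first choice would be plain albumin saline, but even healthy four-valve segments rarely respond in it, probably because shear is insufficient. We will therefore add 1 mM L-arginine to the luminal solution in both diet groups and report responses as enhanced. Because arginine often overcomes L-NAME, native responses and nitric oxide dependence will be assessed in separate, unsupplemented two-valve segments, which usually respond unaided. These will be tested before and after 100 µM bath L-NAME for 20–30 minutes. Supporting evidence is sparse, so we will pilot both preparations first.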